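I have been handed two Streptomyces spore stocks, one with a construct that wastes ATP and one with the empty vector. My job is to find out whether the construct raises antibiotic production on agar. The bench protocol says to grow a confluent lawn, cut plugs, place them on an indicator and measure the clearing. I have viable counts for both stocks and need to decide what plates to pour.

What will my control be experiencing in that lawn? The construct is supposed to work by making cells short of energy, but crowded cells probably get there anyway by exhausting their food. I could switch on both strains and wrongly conclude that the construct does nothing.

I therefore need a quiet control. I will spread 100 µL at 10⁴ viable spores per mL, giving 10³ per plate, and resist adding more for better coverage. That number is only a starting point, with little evidence behind it and mixed experience elsewhere, so I will check it against plates with 10⁴ and 10⁵.

Every dish gets 20 mL of R2YE, because volume sets the food per spore. I will omit the added phosphate, which could silence both strains.

I will incubate at 28 °C and take plugs from comparable patches on days two, three and four. Parallel cellophane cultures will give me dry weights. If the control is already strongly active, I will seed less or sample sooner. Any difference needs an independent repeat, and equal zones need LC-MS before I call them a negative.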